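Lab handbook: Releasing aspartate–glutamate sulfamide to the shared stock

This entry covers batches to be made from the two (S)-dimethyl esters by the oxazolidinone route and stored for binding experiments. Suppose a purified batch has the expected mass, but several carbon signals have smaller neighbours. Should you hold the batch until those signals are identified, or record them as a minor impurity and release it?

Hold the batch and check the signals against an epimer reference, because this route can give a diastereomer mixture with exactly the expected mass.

1. Make the reference using (R)-glutamate diester, so that only one centre differs.
2. Spike it into crude and purified samples, since purification can change the ratio. Confirm that NMR or HPLC resolves it. Growth of the smaller signals identifies the second diastereomer.
3. Check both starting esters by chiral HPLC, because changing route cannot repair partly racemic material.
4. If the esters are enantiopure but the product is mixed, first try the sulfamoyl chloride route. Reflux the aspartate ester hydrochloride with sulfuryl chloride in acetonitrile, without base, for 24 hours. Combine the isolated chloride with glutamate ester hydrochloride in dichloromethane, add triethylamine on ice and stir for 30 minutes at room temperature. Purify, then hydrolyse with LiOH at room temperature. Copy the whole procedure, as no single feature is established as decisive.
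5. Measure again, since routine NMR can miss a little epimer. Release material when the resolving method finds one diastereomer.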